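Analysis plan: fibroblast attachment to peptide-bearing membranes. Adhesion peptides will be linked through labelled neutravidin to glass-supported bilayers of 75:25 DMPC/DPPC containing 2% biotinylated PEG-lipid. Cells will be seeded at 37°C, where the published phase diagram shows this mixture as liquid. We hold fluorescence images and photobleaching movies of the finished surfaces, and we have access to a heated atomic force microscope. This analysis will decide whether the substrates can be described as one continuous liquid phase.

The primary outcome will be the change in topography upon coupling. We will scan 3 µm fields at 37°C, introduce protein at the seeding experiment's loading, and rescan an hour later. The diagram cannot settle the question because it describes lipids alone, whereas bound neutravidin appears able to produce gel several degrees above their melting range. Such islands escape optical detection and permit complete recovery.

The secondary outcomes will be mobile fraction, R = (final − postbleach)/(prebleach − postbleach), and diffusion coefficient, D = 0.224w²/t, where w is the bleached disc's radius and t its half-time. Both will be plotted from 60% to 100% DMPC, with glass, temperature, biotin content and protein fluorescence held constant.

We will accept a single phase only if no domains emerge, R is near one and D lies on the plateau shared with pure DMPC. Otherwise we will move well inside that plateau.

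Because gel identity is only inferred, any features will be tested for reversible loss on heating and sought on coated pure DMPC.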